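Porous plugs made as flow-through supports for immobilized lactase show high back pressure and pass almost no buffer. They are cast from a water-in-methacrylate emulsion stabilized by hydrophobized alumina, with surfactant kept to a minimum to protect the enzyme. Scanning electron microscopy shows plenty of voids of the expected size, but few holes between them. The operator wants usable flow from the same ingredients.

A likely cause is that particle shells kept the films between droplets intact during curing. Surfactant blended into a completed emulsion probably penetrates those shells too poorly at a low dose. Moving it to the beginning is risky too, because it can change how the particles wet and make the mixture separate.

Remake the plugs in the following order.

1. Disperse the alumina and initiator in monomer with no surfactant present.
2. Dissolve the surfactant in an equal weight of reserved monomer.
3. Divide the aqueous phase into three and incorporate two portions, one at a time.
4. Add the surfactant solution.
5. Incorporate the remaining portion and cure.

Work each portion in by hand shaking or on a slow reciprocating shaker. A centrifugal mixer that handles surfactant-only recipes may leave free water here.

This remedy comes from an acrylate/thiol system and has an uneven record in other labs. Verify it against equal-dose batches with surfactant added at the start and at the end, checking both fracture images and flow. If the plugs stay closed, reduce the particle loading. More surfactant may also help if the enzyme tolerates it, but expect smaller pores.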